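When is a thriving mutant bad news? Yeast with a heat-sensitive protein can seem rescued by deleting another gene, when the protein has actually become plentiful again. A compensating mutation, favoured as the cells grew, is the suspected cause.

Other yeast, limping along on an essential gene split into overlapping halves, can recover the intact protein after one night without selection. Recombination probably repairs the gene. In each case, cells that shed a disadvantage apparently outbreed the intended mutant.

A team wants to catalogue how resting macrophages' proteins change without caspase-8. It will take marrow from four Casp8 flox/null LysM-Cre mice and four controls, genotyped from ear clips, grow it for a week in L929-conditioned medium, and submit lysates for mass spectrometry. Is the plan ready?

That week gives any cell dodging a damaging change time to take over. Immature marrow cells need caspase-8, and these carry just one working copy for the Cre enzyme to cut out. Prompt deletion may kill them, leaving uncut cells to flourish like the recovered yeast. The catalogue would then understate the changes, and ear clips would give no warning.

The team should first pilot flox/flox LysM-Cre marrow, where two cuts are required and loss may come later, in 100 ng/mL of the recombinant growth factor M-CSF. This pairing can produce deficient macrophages without blocking necroptotic cell death. Reports are mixed, so PCR and immunoblotting should confirm deletion in the mature cells before any samples are submitted.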